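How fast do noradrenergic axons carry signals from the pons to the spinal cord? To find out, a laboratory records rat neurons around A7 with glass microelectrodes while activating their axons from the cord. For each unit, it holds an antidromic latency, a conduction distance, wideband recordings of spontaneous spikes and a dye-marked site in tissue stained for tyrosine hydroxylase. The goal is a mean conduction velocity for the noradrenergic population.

**1. What must be settled before any velocities are averaged?**

The laboratory must decide which units belong, since a few fast axons from other cells could inflate the mean considerably. Choosing long-lasting spikes is unsafe, because an ordinary waveform drawn out in every phase can be just as long. Choosing notched spikes may discard most of the desired population. Noradrenergic-type spikes stand out better by how long the trough takes relative to the first phase.

**2. How is that feature turned into a selection rule?**

Apply a 0.3–3 kHz filter to all units, average their spikes, and display the main peaks upward. Define onset identically for each. D2 runs from onset to where the falling peak crosses baseline, and D3 runs from onset to the ensuing trough. On a graph of D3 against D2, verify that ordinary units form a narrow line with D3/D2 close to 1.5.

Next, inspect the distribution of D3/D2 without seeing velocities or firing patterns. Accept ratios above approximately 1.7 as candidates, shifting the threshold into the observed gap. Leave the units undivided if there is none. For illustration, D2 = 0.60 ms and D3 = 0.90 ms give 1.5, whereas 0.40 ms and 0.90 ms give 2.25. The trough times match, yet only the second unit qualifies.

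Retain candidates marked among tyrosine hydroxylase-positive neurons, with or without a notch, and class the remainder as other. Divide distance by latency for each retained unit, then average.

**3. How far can the resulting mean be trusted?**

It describes putative noradrenergic cells, because the threshold was set after the fact on sparse evidence and does not establish a transmitter. Check that units keep their class at different firing rates and in different states, and see how the mean moves when near-threshold units change groups. Steady waking firing around 1 Hz is supportive where available. Definite identification requires labeling the recorded cells juxtacellularly.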